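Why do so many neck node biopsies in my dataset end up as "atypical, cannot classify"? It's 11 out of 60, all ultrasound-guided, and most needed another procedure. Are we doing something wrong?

Possibly, as 18% is on the high side. My best bet is lymphoid lesions sampled without enough material to classify them. Check the 11 final diagnoses and needle types to see which pattern fits.

- If they were lymphoma or reactive nodes, especially after fine needle aspiration, take three or four 16G to 18G cores and send fresh material in RPMI for flow cytometry.
- If they were cystic metastases, target the solid wall and request a cell block, with p16 or washout thyroglobulin as appropriate.
- If samples were scant, bloody or crushed, try 25G passes without suction and gentler smearing.
- If one pathologist reported most, arrange a second read.

When good cores remain equivocal, go straight to excision, particularly for suspected Hodgkin lymphoma, which routine flow usually misses.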